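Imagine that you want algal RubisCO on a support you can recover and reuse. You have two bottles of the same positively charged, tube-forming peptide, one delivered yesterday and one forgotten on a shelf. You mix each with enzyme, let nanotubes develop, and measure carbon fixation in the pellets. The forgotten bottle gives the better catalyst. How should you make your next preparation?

You might age your powder, but aging is unreliable. Its likely benefit is that some tubes have already formed, leaving fewer free molecules to inhibit RubisCO. Finished tubes bind the enzyme and barely disturb it. So give the peptide three days in buffer by itself, ultracentrifuge, and throw away the supernatant with its leftover monomer. Resuspend, and only now add enzyme for 16–20 hours in the cold. We know this for just a few peptides, so check yours by comparing fresh monomer and isolated tubes against enzyme alone.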